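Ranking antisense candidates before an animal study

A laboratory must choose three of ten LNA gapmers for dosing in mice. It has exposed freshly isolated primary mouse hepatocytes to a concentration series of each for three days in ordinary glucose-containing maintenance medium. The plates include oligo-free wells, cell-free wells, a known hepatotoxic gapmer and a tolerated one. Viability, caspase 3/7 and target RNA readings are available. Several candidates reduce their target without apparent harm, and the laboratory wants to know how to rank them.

Begin by asking whether the cells could have shown injury. Hepatoma lines supplied with glucose make much of their ATP by glycolysis and may respond only weakly to a hepatotoxic gapmer, even when calcium secures its uptake. Such lines reveal death and caspase activation more clearly after two to five days of dosing in glucose-free medium containing 10 mM galactose, 10% FBS and 9 mM added CaCl₂.

These cultures, however, are fresh primary hepatocytes. They already depend on oxidative phosphorylation, so glucose in their medium is no reason to repeat the experiment. The usual analysis applies.

1. Confirm that the oligo-free hepatocytes remained healthy throughout the exposure.
2. Subtract the cell-free background from every viability and caspase reading.
3. Divide each corrected reading by the corrected mean of the oligo-free wells on the same plate, and plot the ratio against concentration.
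4. Check that the hepatotoxic reference separates clearly from the tolerated one. If it does not, investigate cell quality, delivery and exposure time before interpreting any candidate.
5. Set thresholds from the two references, and flag candidates whose viability falls or whose caspase activity rises with concentration.
6. Verify knockdown for the unflagged candidates, since an oligo that never entered the cells would also look harmless.
7. Advance up to three unflagged candidates, preferring those with the widest range of concentrations that give knockdown without injury.

A clean result in a valid run is a reasonable basis for proceeding. Because the cells come from mice, they can also register mouse-specific RNA off-targets that a human line would miss. The animal study is still needed, as hepatocyte cultures can miss immune-mediated toxicity, and caspase activation in a dish does not establish that apoptosis will occur in the liver.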